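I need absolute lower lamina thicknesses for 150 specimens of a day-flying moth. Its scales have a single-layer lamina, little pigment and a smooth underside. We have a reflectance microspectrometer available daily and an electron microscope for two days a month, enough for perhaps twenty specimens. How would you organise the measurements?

Most of your values will have to be inferred optically, through an idealised model. Any steady mismatch between such a model and the real object enters every estimate, however good the fits look. Here it could bias all 150 thicknesses, and I suspect upward.

My reason is that nymphalid butterfly laminae can show peaks and troughs 40–80 nm redder than sections predict at an index of 1.56, so that they seem 20–25 nm thicker. The cause is unknown, and tilt and coating don't explain it. Evidence from other labs is mixed, and your moth may differ.

Take spectra from everything, then spend your microscope time on specimens spanning the range. Measure each edge-on, at least twelve times across three scales, keeping cover and ground scales separate. Fit a thickness offset on about fifteen specimens, and apply it to the collection only if it also predicts the remaining five.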